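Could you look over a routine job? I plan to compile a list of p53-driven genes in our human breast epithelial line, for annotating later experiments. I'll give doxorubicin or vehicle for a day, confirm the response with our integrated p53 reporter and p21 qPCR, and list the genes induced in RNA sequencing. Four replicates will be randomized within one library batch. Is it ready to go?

Batch effects are the usual fear, but your single randomized batch deals with them. My concern is that the experiment and both confirmations score the same consequence, and an outcome with several possible causes can't identify one by recurring. In flies, RNA interference and somatic CRISPR can both cause sickness although inherited null mutants are well, possibly because unrelated side effects look identical.

Your common symptom is transcription. Nucleosome-destabilizing intercalators, doxorubicin among them, can activate an integrated reporter without p53, and at least one similarly induces endogenous targets, probably by exposing their promoters. Your list could thus include genes that need no p53. Other groups get mixed results, so find out for your line.

Reporter and qPCR agreement won't establish that p53 is responsible. Add matched p53-knockout cells, and give both genotypes an etoposide arm, which damages DNA without stripping histones. Before sequencing, check that etoposide activates the reporter only in wild-type cells. Then list as p53-dependent the genes whose induction the knockout abolishes.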